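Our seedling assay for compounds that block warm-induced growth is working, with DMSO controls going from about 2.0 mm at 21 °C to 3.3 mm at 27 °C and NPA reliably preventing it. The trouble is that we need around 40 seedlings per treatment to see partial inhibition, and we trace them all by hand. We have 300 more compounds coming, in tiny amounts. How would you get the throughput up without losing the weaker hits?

I'd automate the measuring and screen in two stages. Sow about 12 well-spaced seeds per well on 0.5 to 1 mL of agar in 24-well plates, at one dose (say 25 µM) and 27 °C only. Include DMSO, NPA and a partially inhibiting NPA dose on every plate.

Lay the seedlings flat, scan at 1200 dpi, and measure with an automated Fiji skeleton macro, checked against seedlings you've already traced. If that struggles, two-click lines beat tracing.

Retest the shortest 15 to 20% with 40 seedlings across several wells at both temperatures, which exposes general growth inhibitors.

Pilot with the partial NPA dose first. If it often misses your cutoff, add a second well or extend the warm treatment to widen your 1.3 mm window. If you warm from germination in long days or continuous white light, brightness can damp the response, so also try about 10 µmol/m²/s, or four cool days first at 100.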